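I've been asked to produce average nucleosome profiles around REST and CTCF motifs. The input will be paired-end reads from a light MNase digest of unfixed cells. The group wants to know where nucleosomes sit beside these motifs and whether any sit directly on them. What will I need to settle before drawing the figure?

A rushed figure would label any central peak a nucleosome without evidence. These motifs can yield roughly 122–137 bp fragments, overlapping my usual 130–200 bp filter, though those sizes come only from averages in one iPSC line and its neural progenitors. Results vary by lab between bound factor and fragile nucleosome, so I'll plot length against motif distance myself. If there's overlap, I'll draw the flanks from about 162–188 bp and the center separately. That cutoff could hide fragile nucleosomes, so the center stays unlabeled pending H3 ChIP and condition-matched factor ChIP.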